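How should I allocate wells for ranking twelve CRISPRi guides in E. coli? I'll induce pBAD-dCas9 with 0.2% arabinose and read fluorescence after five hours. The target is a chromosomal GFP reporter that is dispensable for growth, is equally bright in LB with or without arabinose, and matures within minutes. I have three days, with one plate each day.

The usual worry is that strong guides will stunt their cultures, but your cells don't need GFP.

I also looked at the inducer, since it goes into your baseline wells. Anything that lowers the reference by itself leaves less room to measure a further fall. That happens with gusA, which 0.2% arabinose suppresses, probably through catabolite repression. There, one starts without sugar and lets leaky dCas9 do the work. But this requires a target that responds to arabinose, and yours is just as bright either way.

So induce at 0.2% as planned. Each day, start fresh cultures and run every guide and a no-guide control in triplicate, with GFP-free cells for background. Divide fluorescence by OD600, subtract background, and calculate control over guide, treating the three days as your replicates.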